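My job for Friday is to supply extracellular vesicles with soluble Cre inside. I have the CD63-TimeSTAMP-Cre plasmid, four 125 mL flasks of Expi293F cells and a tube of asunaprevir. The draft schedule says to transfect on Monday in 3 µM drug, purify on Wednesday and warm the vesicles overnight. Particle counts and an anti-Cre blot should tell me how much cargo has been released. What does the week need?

Monday is the day that decides this. If I add asunaprevir to all four flasks, I will have full-length fusion and hardly any soluble Cre on Friday. Washing the vesicles does not restart cleavage, and warming them for the whole weekend would not rescue them either.

Without the drug, I will get free Cre plus some uncleaved fusion. That mixture will not mature after isolation, so I can cross out Wednesday night's incubation. The asunaprevir is useful only for a small separate culture that shows where intact fusion runs.

A Synechocystis DnaB mini-intein with C1A and S155D would load more free Cre, and I will clone it for later batches, but it will not be ready this week. My handover note should describe loading only, since delivery to cells needs its own reporter assay.

So I will transfect all four flasks without drug on Monday, with a few milliliters of treated culture alongside. On Wednesday I will harvest and purify, on Thursday I will blot equal particle numbers, and on Friday I will hand over the drug-free batch.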